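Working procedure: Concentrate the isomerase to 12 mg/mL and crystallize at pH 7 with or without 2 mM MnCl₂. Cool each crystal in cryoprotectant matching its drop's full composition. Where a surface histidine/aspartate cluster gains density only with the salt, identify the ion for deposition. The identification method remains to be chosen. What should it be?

Comments: Washing the ion out is little risk, since the cryoprotectant matches the drop.

More important is that an addition triggers binding, which tempts us to test for that addition alone. A low-affinity additive probably faces competition from high-affinity impurities, and so narrow a test overlooks them. Here, adventitious zinc could fill half the sites while a clear Mn-edge jump persuaded us to assign them all to manganese.

The method must allow for a mixture, even one led by zinc, although only MnCl₂ was added:

1. List candidate metals from 12 keV emission spectra of both crystal types.
2. Collect low-dose anomalous data on one crystal across each candidate's edge, always covering manganese (6.50 and 6.60 keV) and zinc (9.60 and 9.70 keV).
3. Compare the site's peaks after normalizing to ordered sulfurs.
4. Deposit a mixture if several elements jump, and a single metal only if adequate data show that the others don't.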